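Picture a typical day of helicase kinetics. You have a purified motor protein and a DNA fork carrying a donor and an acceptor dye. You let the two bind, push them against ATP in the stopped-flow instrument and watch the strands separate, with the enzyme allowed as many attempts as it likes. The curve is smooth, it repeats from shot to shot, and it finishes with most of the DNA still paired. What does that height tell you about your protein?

It tells you the yield of that particular recipe. A helicase that meets ATP before DNA can unwind about twice as much, and no amount of repeating your original shot will reveal that.

So your main job is to run both orders. Incubate enzyme with DNA and start with ATP, then incubate enzyme with ATP and magnesium and start with DNA. Match the times and final concentrations. Try five minutes at 37 °C, 2 mM ATP, 10 mM magnesium, 100 nM enzyme and 2 nM fork.

Then vary the wait and the ATP, remembering that extra ATP can lower activity. You burn some while waiting, roughly basal kcat × enzyme concentration × time, at syringe concentrations.

Fit F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], keeping one term if that suffices. Compare the rates as well as A1 + A2.

Now assay your size-exclusion fractions individually. ATP can break up oligomers, which light scattering will show, but monomers can improve too, so being monomeric excuses nobody from the comparison. Change both fork tails as well. A longer 3′ loading tail may raise the yield, and losing the 5′ tail may nearly abolish it.

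To see what one binding event achieves, give preformed complexes ATP together with excess single-stranded DNA. If the amplitude collapses, most unwinding needed rebinding. An ATP-first run cannot replace this, because its kinetics include DNA binding. Notice that strands meant to block reannealing can trap enzyme too.

Finally, verify that an ATPase-dead mutant shows no gain, and quote each amplitude with its order, substrate and turnover regime. When the orders agree, investigate reannealing, inactivation and ATP depletion.

I should add that this rests on one enzyme, and the cause is unsettled. ATP might reorganize the protein, stabilize it or prevent unproductive binding, and reannealing might still cap both curves. Test your own.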